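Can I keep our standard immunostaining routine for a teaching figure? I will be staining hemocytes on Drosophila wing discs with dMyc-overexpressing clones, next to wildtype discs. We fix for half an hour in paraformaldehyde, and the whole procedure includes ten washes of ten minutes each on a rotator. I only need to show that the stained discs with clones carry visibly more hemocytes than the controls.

Keep your routine. The excess on discs with dMyc clones is large, and it remains visible after a 30-minute fixation and ten 10-minute washes on a rotator.

Washing does matter when you are measuring retention or interpreting an absent difference. Three or four gentle washes take most hemocytes off fixed wildtype wing discs and spare more on competing discs, but continued washing removes those too. In those situations, you would count across a range of wash numbers before settling on one.

You have dMyc clones and need only a visible contrast. Three or four washes is not a required window, and your figure serves its purpose whether the extra cells grip better, sit in folds or were more numerous to begin with.

Results do vary among labs, so check the contrast against the wildtype discs in your first staining. Process both groups together, image them with the same settings, and state the fixation and washes in the legend. Label the cells as hemocytes remaining after staining, and go ahead with the usual protocol.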